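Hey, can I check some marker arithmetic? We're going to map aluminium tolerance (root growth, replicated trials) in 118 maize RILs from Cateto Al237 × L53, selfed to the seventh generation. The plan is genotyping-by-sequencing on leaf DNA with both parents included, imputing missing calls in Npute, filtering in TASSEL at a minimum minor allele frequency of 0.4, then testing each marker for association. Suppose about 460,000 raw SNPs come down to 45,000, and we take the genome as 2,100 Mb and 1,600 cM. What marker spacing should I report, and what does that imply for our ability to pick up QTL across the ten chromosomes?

The mean is one SNP per 47 kb, or 0.036 cM, but report the largest gaps too, because that average won't guarantee coverage of all ten chromosomes.

Where markers survive, you have far more than you need. With 118 lines, power and resolution are limited by population size, so expect to find large QTL, roughly those explaining 10–15% of the variance or more, and miss most small ones.

The gaps will come from the 0.4 cutoff. Allele frequency has a sampling standard deviation of about 0.046 here, so roughly 3% of the genome fails by chance alone. Segregation distortion is also common in maize RILs, and a region truly at 65:35 will usually fail despite being perfectly mappable. Linked SNPs drop out together, leaving blocks with no markers. A QTL in the middle of a 20 cM gap would show only about half its variance at the nearest marker.

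I'd keep SNPs that differ between the parents, relax the cutoff to about 0.2, and plot coverage along each chromosome before testing.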